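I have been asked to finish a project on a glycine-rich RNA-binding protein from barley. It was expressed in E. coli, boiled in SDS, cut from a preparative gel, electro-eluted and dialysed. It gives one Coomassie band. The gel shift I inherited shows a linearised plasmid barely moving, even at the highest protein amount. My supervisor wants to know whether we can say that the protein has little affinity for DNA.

I can't say that yet. Bacterial RNA can survive that entire purification, invisible to Coomassie, and mask DNA binding. I'll digest half the stock with RNases A and T1 (0.5 and 20 units per 500 ng, 30 minutes, 37°C), mock-incubate the rest, and titrate both against the plasmid. RNase A can bind DNA, so each carried-over dose needs an RNase-plus-plasmid lane. I'll believe a weak shift only if the treated protein stays soluble and is RNA-free by gel and A260/280. If it precipitates or retains RNA, I'll try anion exchange or on-column urea washes with refolding.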